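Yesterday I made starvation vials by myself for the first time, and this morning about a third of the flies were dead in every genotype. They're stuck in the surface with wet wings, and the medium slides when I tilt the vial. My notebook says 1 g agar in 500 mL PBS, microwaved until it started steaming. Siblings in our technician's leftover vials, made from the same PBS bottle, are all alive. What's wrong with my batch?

Your agar is too weak, and the flies got stuck and drowned. One gram in 500 mL is 0.2%, whereas starvation medium is usually 1%. It probably didn't fully dissolve either, because agar needs to boil and steaming starts well before that. The healthy siblings clear both the PBS and the flies.

For the next batch:

- Use 5 g agar in 500 mL PBS, in a loosely covered 1 L flask.
- Microwave to a full boil, then continue in short bursts until it is clear, with no grains visible. Swirl cautiously with heatproof gloves, since it can boil over suddenly, and replace evaporated volume with distilled water.
- Cool to about 60°C and pour roughly 5 mL per vial.
- Leave the vials under cheesecloth for a few hours, until the walls are dry, then plug them and store them bagged at 4°C.

Before adding flies, bring the vials to room temperature and invert one. The gel should stay put when tapped and feel firm, with no free liquid. If it doesn't, remake it with your technician's agar. Lay vials on their sides until anaesthetised flies wake up, so they don't stick.

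Restart with fresh flies, since the survivors have already been stressed and starved for a day.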